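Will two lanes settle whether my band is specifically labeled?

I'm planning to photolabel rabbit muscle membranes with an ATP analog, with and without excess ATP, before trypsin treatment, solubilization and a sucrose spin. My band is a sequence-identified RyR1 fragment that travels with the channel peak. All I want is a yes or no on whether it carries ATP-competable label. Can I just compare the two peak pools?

Yes. Looking only at the peak causes trouble when you map or apportion labeling across nicked RyR1, because most of one heavily labeled fragment can stay higher in the gradient. You are asking about a single identified fragment that is present in your pool, and label on other pieces cannot change that answer.

Run both pools on one gel, keep detection linear, and compare your band's label-to-stain ratios. Take a clear drop with excess ATP as showing that the fragment carries competable label.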